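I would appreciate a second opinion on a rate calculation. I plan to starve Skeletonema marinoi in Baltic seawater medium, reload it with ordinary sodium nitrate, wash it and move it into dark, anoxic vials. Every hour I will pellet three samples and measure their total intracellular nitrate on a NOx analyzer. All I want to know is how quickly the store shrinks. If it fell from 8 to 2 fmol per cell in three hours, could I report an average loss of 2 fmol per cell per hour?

A hasty answer would see starved and reloaded diatoms, apply an isotope correction and make your rate about twice as large as it should be.

That correction belongs to ¹⁵N tracing. In this diatom, starvation followed by reloading with nearly pure ¹⁵N-nitrate can leave the store only about half labeled. Anyone who then counts only labeled products misses those made from unlabeled nitrate, and has to divide by the store's measured ¹⁵N fraction.

You are supplying ordinary nitrate and following the total with an analyzer that does not distinguish isotopes. A nitrate ion counts the same whether it survived starvation, came from the seawater base or arrived with your addition. No part of the store is hidden from your measurement.

Run the hourly series as you have designed it. Express each result per cell, average the three samples at each time, and divide the decline by the time elapsed. For the readings you suppose, that is (8 − 2)/3, so report an average net loss of 2 fmol per cell per hour.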